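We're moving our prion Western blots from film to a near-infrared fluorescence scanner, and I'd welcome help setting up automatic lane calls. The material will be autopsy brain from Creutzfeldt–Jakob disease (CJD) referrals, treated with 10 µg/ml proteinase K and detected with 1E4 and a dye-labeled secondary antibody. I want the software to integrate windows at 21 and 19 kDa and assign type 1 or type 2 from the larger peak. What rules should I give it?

Change the digest before you configure the software. On 1E4 blots of autopsy brain, 5–10 µg/ml proteinase K makes type 1 appear at roughly 19 kDa, below its usual position. Predominantly protease-sensitive abnormal protein can land in the same window. A scanner will measure that peak faithfully and still assign the wrong type.

Make 50 µg/ml for 60 minutes at 37 °C your standard treatment, and add a second membrane for 3F4. Then apply these rules in order.

First, require the enzyme concentration as an input, and return "undetermined" for any 1E4 run at or below 25 µg/ml.

Second, reject the membrane unless the type 1 standard peaks at 21 kDa, the type 2 standard peaks at 19 kDa and non-CJD brain has no peak, with identical loading and scan settings.

Third, flag flat sample traces for a protease-sensitive prion protein workup. They must never generate a "no prion disease" result.

For all remaining lanes, let the dominant unglycosylated peak set the type.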